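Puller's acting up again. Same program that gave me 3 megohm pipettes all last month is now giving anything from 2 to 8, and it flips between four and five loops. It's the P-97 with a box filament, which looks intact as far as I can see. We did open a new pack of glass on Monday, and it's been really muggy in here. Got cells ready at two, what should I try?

Run a ramp test with the new glass first. Flipping between four and five loops means the program is sitting on a boundary, and slightly different glass could have put it there, with humidity adding scatter.

1. Check that the new pack matches the old in outer diameter, inner diameter and glass type. If you have old glass left, pull five of each. If only the new glass misbehaves, you have your answer.
2. Reset the heat from the new ramp value, keeping your previous offset or starting at ramp if you don't know it. Adjust velocity one or two units at a time, up for fewer loops and down for more. Find the range that gives your usual loop count and sit in the middle.
3. If both packs misbehave, check the Drierite, since damp air changes the cooling. Replace it if it's pink, reseat the canister tightly and run a few pulls to flush the line. Let the puller sit switched on for 15 minutes beforehand.
4. If it's still erratic, check that the glass is centered in the box, the filament screws are snug (with the power off), and the air jet is 2 to 3 mm below the filament. Filaments can age while looking intact, so suspect yours if repeated ramp values wander. Leave replacement until after today's cells if possible, since you'll have to retune.

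If it isn't fixed by one, pull twenty or so, letting the jaws cool a minute or two between pulls, and sort them by loop count. Test a couple from each group and keep whichever is nearer 3 megohms in a covered box. The 2 megohm ones can also be fire-polished up to size.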